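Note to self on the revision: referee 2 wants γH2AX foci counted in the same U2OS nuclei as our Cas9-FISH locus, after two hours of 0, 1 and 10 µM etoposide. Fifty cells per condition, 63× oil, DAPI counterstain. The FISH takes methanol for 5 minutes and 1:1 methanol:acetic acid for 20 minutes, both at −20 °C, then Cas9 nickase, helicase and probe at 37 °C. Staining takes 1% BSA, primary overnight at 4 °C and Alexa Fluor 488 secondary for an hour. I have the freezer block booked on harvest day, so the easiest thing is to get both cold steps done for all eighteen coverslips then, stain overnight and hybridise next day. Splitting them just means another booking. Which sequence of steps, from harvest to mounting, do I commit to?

Doing both cold steps together is convenient, but I need to consider what each does to a phosphorylated histone before the antibody reaches it. Five minutes in cold methanol is a normal fixation for γH2AX, so that is fine. Nicking by Cas9 cannot create new foci, because fixed cells no longer signal. Overnight staining at 4 °C should also leave the DNA target intact.

The acetic acid is different. With too little treatment, chromatin may remain inaccessible to Cas9 and the helicase. With more, access improves, but histones are increasingly liable to be extracted or their epitopes altered, though labs report mixed results on how much staining suffers. Half acetic acid for twenty minutes, with no crosslinking, is harsh even at −20 °C. I don't know that it would erase γH2AX, but partial loss would be bad enough, since dim foci would vanish and distort the dose response while the FISH still looked good. All eighteen coverslips would share that fault.

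I could weaken the acid step or fix with formaldehyde first, but either changes the conditions that give the FISH its access. Hybridising before staining solves nothing, because the epitope would still meet the acid first.

Staining between the two cold steps lets the antibody see methanol-fixed chromatin and retains the full acid treatment for FISH. The cost is that bound antibodies must then survive the acid. Alexa Fluor 488 is a robust dye, and cold methanol should tend to precipitate the complexes in place, but some signal could still be lost. In this order, however, I can see the foci beforehand and measure any loss directly, and the price is only another booking.

I am confident that splitting is the safer choice, though less sure of complete signal retention. At harvest I will fix in methanol for 5 minutes at −20 °C, rehydrate, block in 1% BSA and apply primary overnight at 4 °C. Next day I will wash, apply secondary for an hour and wash again. Then come methanol:acetic acid for 20 minutes at −20 °C, rehydration, nickase, helicase and probe at 37 °C, washes, DAPI and mounting. I will take one 10 µM coverslip through the acid first, imaging the same nuclei before and after, and keep those images as a record before committing the rest.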